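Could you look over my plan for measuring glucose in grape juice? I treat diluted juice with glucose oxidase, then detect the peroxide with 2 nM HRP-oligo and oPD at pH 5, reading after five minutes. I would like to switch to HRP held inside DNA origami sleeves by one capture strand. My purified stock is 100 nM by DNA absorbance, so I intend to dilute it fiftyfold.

Hold off on that dilution, because 2 nM sleeves may behave very differently from 2 nM enzyme. Some may be empty, and enclosure may change catalysis. Under conditions like yours, even tubes with four capture strands can deliver only a fifth of the free rate. Conversely, highly loaded closed cages can approach tenfold faster turnover with ABTS at pH 7.5. Reports conflict for reasons still untested, so let your own assay decide.

1. Provide several capture strands if possible, since having only one can cost about threefold in rate.
2. Test independent loadings at 0.2, 0.6, 2, 10, 20, 40 and 80 nM, concentrating the stock if needed.
3. Alongside, run 2 nM conjugate plus empty sleeves that cannot capture it. Match juice content, peroxide, oPD and buffer.
4. Take sleeves without capture strands through loading and purification to detect leftover enzyme.
5. Divide each blank-corrected initial slope by its concentration. The sleeve value over the free value is r.
6. Work at 2/r nM, and verify the five-minute colour with glucose standards.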